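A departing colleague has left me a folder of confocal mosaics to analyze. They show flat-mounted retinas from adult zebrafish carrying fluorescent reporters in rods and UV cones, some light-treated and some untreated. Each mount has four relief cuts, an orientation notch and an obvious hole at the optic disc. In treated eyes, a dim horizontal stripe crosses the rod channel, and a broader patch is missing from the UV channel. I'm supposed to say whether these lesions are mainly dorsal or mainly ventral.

That hole looks like a natural origin, but flattening a retina doesn't center its disc. It is still ventral, so a horizontal line through it could put the whole rod stripe on the dorsal side even if most of the stripe belongs to the ventral half.

I'll run a line from the ventral rim to the dorsal rim through continuous tissue, avoiding the cuts. Half its length gives me the dividing position, m. For each reporter, I'll read off where loss begins, p, and ends, q. Ventral extent is then max(0, min(q, m) − p), and dorsal extent is max(0, q − max(p, m)). I'll compare these within each retina as percentages of m, keeping the reporters apart.

Rod loss fades gradually, so I'll fix the cutoff at half the intensity of matching untreated regions. I don't know how faithfully this reporter tracks cell loss, so I'll check some borders by counting cells.

Mounting can also stretch tissue. I'll shift m by my measurement uncertainty, and if the stripe changes sides, I'll simply call it central.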